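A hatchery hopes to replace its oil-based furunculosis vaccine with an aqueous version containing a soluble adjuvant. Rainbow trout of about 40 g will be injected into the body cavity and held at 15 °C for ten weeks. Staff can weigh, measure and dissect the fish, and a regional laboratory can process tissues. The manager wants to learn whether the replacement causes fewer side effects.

Give pigmentation and adhesions each their own grade: 0 for none, 1 for single, 2 for moderate and 3 for extensive. The reason lies in how lesions become numbers. The customary Speilberg scale, built for salmon, rises with adhesions and admits pigment only at grades 5–6. Trout often form pigment without adhesions, even after bacterin alone, so an affected fish can score zero. Keep that scale alongside the new grades, and search the fat under the injection site, where pigment usually lies.

The other steps follow from how reactions arise.

1. Needle, antigen and adjuvant can each contribute. The candidate therefore needs uninjected, buffer-injected, antigen-only and oil-vaccine groups beside it.

2. Reactions to aqueous products may fade while those to oil build, so sample at both three and ten weeks.

3. Fluid contributes to none of the scores. Note distension in the intact fish, open the belly away from the injection site, and list fluid and vaccine residue separately. Because fluid adds weight, check the condition factor, K = 100 × weight (g) / fork length (cm)³, against what you find inside.

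4. Microscopic damage also escapes every score. Fix the injection site with its fat, anterior kidney, spleen, liver and heart, however normal they look. Hematoxylin and eosin reveals inflammation and necrosis, while martius scarlet blue turns fibrin red. Fibrin inside vessels suggests thrombosis.

5. Unvaccinated trout also show fibrin, melanomacrophages, Mott cells and liver vacuolation, so judge their timing, location and frequency against same-day controls.

6. Grades are ranks, so compare groups at each date with Kruskal–Wallis and Dunn's tests. Give affected/examined counts for every finding.

The supporting evidence is limited, and the hatchery should confirm the time course from its own samples. Vaccine-induced thrombosis is unproven, and the welfare cost of small spots is unknown.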